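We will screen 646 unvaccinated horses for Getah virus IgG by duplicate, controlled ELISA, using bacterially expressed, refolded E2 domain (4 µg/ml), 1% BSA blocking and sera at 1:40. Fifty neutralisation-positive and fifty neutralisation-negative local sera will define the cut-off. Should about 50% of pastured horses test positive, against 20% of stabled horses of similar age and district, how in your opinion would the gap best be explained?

Getah virus is mosquito-borne, so grazing horses have an obvious route to greater exposure. The question is whether the assay could manufacture a 30-point gap instead.

Refolded bacterial E2 lacks glycans and may lose conformational epitopes, while residual bacterial protein could bind unrelated antibodies. However, the hundred neutralisation-defined local sera measure these errors directly, to within roughly five to ten points. With an illustrative sensitivity of 90% and specificity of 95%, readings of 50% and 20% correspond to true prevalences of about 53% and 18%. Errors shared by both groups shrink the gap. To create it, nearly 40% of the pastured horses that would otherwise test negative would have to react falsely, with no such excess in stabled horses. That is unlikely if the local negatives include grazing animals and read cleanly. A cross-reacting alphavirus could contribute where one circulates, but would itself point to mosquito exposure.

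Saturation is the other concern at 1:40. Assuming 100 µl per well, coating offers 400 ng of antigen, of which perhaps 100 ng binds, or a few picomoles. The diluted serum supplies roughly 30 µg of IgG, and if 0.1–1% is specific, that amounts to 0.2–2 pmol. Strong sera may therefore approach the plateau, which compresses titres but leaves them positive. Background from the remaining IgG is reflected in a cut-off set at the same dilution.

The gap is best explained by greater cumulative Getah virus infection in pastured horses, most probably because they receive more bites from vectors such as Culex and Aedes, especially outdoors at dusk and overnight. Vaccination is excluded, and age and district are similar. Because IgG persists, the result reflects past exposure, and it does not separate the shelter of stabling from related farm features such as distance from standing water or pigs.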